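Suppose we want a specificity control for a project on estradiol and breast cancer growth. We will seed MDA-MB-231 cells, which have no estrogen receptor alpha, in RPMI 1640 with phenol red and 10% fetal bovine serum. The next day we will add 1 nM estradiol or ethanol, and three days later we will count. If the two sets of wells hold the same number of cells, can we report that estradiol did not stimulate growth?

Yes, we can. Some of you are hesitating, and it is worth recalling the case in which you should. ER-positive breast cancer cells, such as T47D and MCF-7, release something into their medium that lifts baseline growth and shrinks the extra response to estradiol. Leave them in the same serum-containing medium for three days and a responsive line can look unresponsive. For those cells, we completely replace the medium and treatment every day.

Now look at which cells are in our plate. They lack the receptor that drives this growth response. Perhaps the released factor inhibits estrogen signaling, or perhaps it already drives the growth that estradiol would have driven. On either account, it hides a response that runs through ER, and these cells have no such response to hide. The same goes for any estrogen that the serum brings along.

So we dose once, leave the plate for three days, and divide the estradiol count by the ethanol count. If that ratio is about one, we report no stimulation in our receptor-negative control.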